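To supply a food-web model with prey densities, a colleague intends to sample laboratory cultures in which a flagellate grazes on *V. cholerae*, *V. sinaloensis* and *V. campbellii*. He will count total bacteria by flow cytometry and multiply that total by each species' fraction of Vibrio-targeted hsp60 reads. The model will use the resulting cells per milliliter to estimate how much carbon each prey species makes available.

The multiplication needs cell fractions, and read fractions would pass their distortion straight into the carbon budget. In cultured Vibrio mixtures, *V. cholerae* at a tenth of the cells is overrepresented a little more than twofold, while *V. sinaloensis* is understated severalfold. An accurate cytometry total cannot repair that split. Neither can halving the *V. cholerae* reads, since its extra hsp60 copy is only one possible influence.

These sizes are known for a single workflow, so he should first take replicated even and uneven mixtures of counted prey cells through his own extraction and PCR.

If the discrepancy would alter the budget, a correction is worth trying. He should divide read fraction by cell fraction in the even mixture to get each efficiency, divide sample fractions by those values, and rescale to one. This treats relative efficiencies as fixed, so it must reproduce the uneven mixtures.

Until the mixtures support conversion, he should keep species densities out of the model and report total counts and read fractions, noting that *V. cholerae* may be overstated.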